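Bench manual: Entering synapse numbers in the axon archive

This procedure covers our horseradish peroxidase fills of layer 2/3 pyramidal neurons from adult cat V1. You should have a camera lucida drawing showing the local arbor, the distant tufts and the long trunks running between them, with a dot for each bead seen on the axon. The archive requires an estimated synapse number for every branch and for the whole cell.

A dot gets drawn wherever the filled axon widens, whatever lies inside. In terminal arbors, nearly every widening is a synaptic bouton. Along trunks, only about half are, while the others house mitochondria without vesicles.

1. Label each branch as either a bouton-rich cluster or a straight linking trunk, and total their dots separately. A pooled count hides which dots need discounting.
2. Enter cluster dots × 1 and trunk dots × 0.55, then sum them. A trunk with 80 dots thus receives 44 synapses. Its sparse beading does not already account for this, because each bead is also less often synaptic.
3. Discount trunks whether or not they appear myelinated, since the shortfall is not known to be limited to myelinated ones.
4. Add trunk estimates using 0.4 and 0.7, because the calibration is slender. The real uncertainty could be larger.
5. Log bead sizes and your cutoff, since including tiny beads probably shifts the fraction.
6. Where possible, check beads from both compartments by serial electron microscopy, retaining nonsynaptic ones in the denominator. This tests the defaults against our own scoring.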